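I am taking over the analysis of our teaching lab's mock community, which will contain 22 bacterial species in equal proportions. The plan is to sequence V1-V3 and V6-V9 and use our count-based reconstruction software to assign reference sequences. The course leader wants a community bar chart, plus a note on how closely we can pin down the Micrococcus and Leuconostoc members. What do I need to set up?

The bar chart is straightforward. It should come from both regions fitted together, since that gives lower ambiguity on average in a mock community.

The note needs more. In a two-region mock, the joint fit matches or beats each species' worse region, but something like two-fifths of species lose resolution relative to their better one. The software fits read counts and does not simply keep the candidates common to two lists. Either of my species could be among the losers, and one output would give me no way to tell. So the main thing to arrange is a pair of extra runs, which costs only computer time.

First, I will freeze the input reads, reference collection and filtering settings. Otherwise I could mistake a change of settings for an effect of combining regions.

Second, I will reconstruct V1-V3 by itself, V6-V9 by itself, and the two jointly.

Third, in each result I will merge groups assigned to the same species, throw out species adding up to less than 0.1%, and renormalize. Merging comes before the cutoff so that a species scattered over small groups is judged on its total.

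Fourth, I will list all the Micrococcus candidate sequences, from every one of its groups, and rescale their weights p to sum to one. Its ambiguity is exp(−Σ p ln p). I will repeat that for Leuconostoc, in all three runs. These numbers tell me how many candidates are effectively in play, though not which is right, so a tighter single-region list is no reason to delete the joint one.

The course leader will get the joint bar chart and a table with two species rows and three ambiguity columns. The joint list stands wherever it equals or improves on the better region. For a species where it falls short, I will hand over both lists and request Sanger sequencing of that stock culture.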